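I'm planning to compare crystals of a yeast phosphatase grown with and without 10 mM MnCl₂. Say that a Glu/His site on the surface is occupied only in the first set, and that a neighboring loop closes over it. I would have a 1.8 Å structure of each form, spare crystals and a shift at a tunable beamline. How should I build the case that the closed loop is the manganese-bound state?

Most people would first superpose the structures and show an anomalous peak at the manganese edge. That leaves the words "manganese-bound" unsupported, because a site that fills only when a manganese salt is added can hold zinc that nobody added. Manganese could be present and still share the site. Establish the occupant before interpreting the loop.

Take a crystal grown with MnCl₂ and record its X-ray fluorescence spectrum at about 12 keV. If it shows no metal besides manganese, the usual confirmation at the manganese edge is enough. If it shows zinc, you need to find out where that zinc sits, which fluorescence cannot tell you.

Locate the edges with fluorescence scans. On one crystal, collect anomalous data at about 9.60 and 9.70 keV for zinc and 6.50 and 6.60 keV for manganese, adding a similar pair for any other metal in the spectrum. These pairs are the essential part. Manganese also scatters at the zinc edge, so only a jump across that edge identifies zinc.

Calculate all the anomalous difference maps with the same phases and resolution. Heights in σ depend on each dataset's noise, so put them on a common scale, trying well-ordered sulfurs first:

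A = f″(S) × site peak / mean sulfur peak

Take f″(S) as 0.8 electrons near the manganese edge and 0.4 near the zinc edge. Each metal's occupancy is then q ≈ (A above − A below) / 3.4. This estimate is unvalidated and rests on weak sulfur peaks, so quote it only in round terms.

Now do your superposition, and let the jumps decide the wording. If both edges show one, describe the closed loop as accompanying a mixed manganese and zinc site. If only zinc does, describe a zinc site in crystals grown with MnCl₂. If only manganese does, call the closed form manganese-bound.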